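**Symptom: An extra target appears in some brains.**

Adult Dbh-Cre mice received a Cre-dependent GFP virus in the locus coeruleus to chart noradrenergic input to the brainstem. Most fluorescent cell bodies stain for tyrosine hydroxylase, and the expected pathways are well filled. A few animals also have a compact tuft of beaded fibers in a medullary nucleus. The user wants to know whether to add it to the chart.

**Possible cause:** Cre-dependent vectors, including FLEX designs, sometimes express in neighboring neurons that lack Cre. If their axons converge, a handful of cells can produce a convincing target while barely affecting the cell body count.

**Remedy:** Double-stain the tuft, and every other proposed target, for GFP and dopamine beta-hydroxylase (DBH). Collect confocal stacks with a 63×/1.4 objective at one Airy unit. Accept a field only where DBH runs within the GFP fibers from plane to plane, since a single point of overlap may be two axons crossing. For each region and mouse, report double-labeled GFP length divided by all GFP length.

**If the tuft lacks DBH:** Look for stained, GFP-negative noradrenergic axons nearby at the same depth. If there are none, optimize the stain and repeat. If they are clear, log the tuft as unconfirmed and leave it off the chart.

**Caution:** Leak rates from serotonin tracing may not apply here. Injected Cre-negative littermates will show whether your stock labels this nucleus, although they cannot identify a fiber in another animal.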